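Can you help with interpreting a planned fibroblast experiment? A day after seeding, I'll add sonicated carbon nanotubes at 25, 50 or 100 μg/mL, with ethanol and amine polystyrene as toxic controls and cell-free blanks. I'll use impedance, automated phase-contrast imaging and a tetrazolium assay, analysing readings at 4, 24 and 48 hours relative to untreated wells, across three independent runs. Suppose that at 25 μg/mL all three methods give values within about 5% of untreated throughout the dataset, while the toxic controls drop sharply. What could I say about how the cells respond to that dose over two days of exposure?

Standard cytotoxicity assays were developed largely for soluble compounds, and assume that the test material leaves the detection system alone. Nanotubes can absorb light, bind formazan, obscure cells and conduct electricity, and cell-free blanks capture only some of this. To conceal substantial toxicity, however, these effects would have to cancel it almost exactly in three physically different measurements at every time point. That is implausible, particularly as hidden cells and bound formazan would tend to exaggerate toxicity. The sharp responses to the toxic controls also show that the methods can register damage.

A second concern is that injury and recovery could occur between readings. Appreciable cell death or a prolonged growth arrest would leave a deficit at the next reading, since fibroblasts take roughly a day to double and untreated cells keep growing meanwhile. A brief, fully reversible change in shape or metabolism could escape notice, but settling nanotubes provide a persistent exposure, making a substantial episode confined to one gap unlikely. Any intermediate impedance readings already recorded would show it.

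The supported conclusion is that these nanotubes, at a nominal 25 μg/mL, cause no detectable cytotoxicity in these fibroblasts over 48 hours. Attachment, growth and tetrazolium-reducing activity remain essentially like those of untreated cells, with no sign of either early or delayed harm. This does not establish the absence of uptake, inflammatory signalling or DNA damage, or extend to higher doses and longer exposures.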